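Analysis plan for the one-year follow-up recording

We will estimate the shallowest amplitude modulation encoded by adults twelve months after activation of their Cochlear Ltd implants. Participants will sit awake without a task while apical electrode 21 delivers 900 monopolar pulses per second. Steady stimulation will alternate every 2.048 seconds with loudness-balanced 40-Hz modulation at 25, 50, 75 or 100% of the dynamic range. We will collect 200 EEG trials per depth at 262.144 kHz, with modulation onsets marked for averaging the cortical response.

Every depth will be scored for the steady-state response, which is activity locked to the modulation, as well as for the onset-evoked change response. In adults stimulated this way, 200 trials usually yield no change response at 25–75%, yet about four in five have a steady-state response at 50–75%. Onset scoring alone would understate encoding.

We will analyze the mastoid opposite the implant against Cz, interpolate linearly from 100 µs before each pulse onset to 900 µs after, and reject the 5% of trials with the greatest peak-to-peak amplitude. Hotelling's T² (α = 0.05) will be applied separately to the modulated segments' complex 40-Hz Fourier coefficients and the post-onset waveform, low-passed at 14 Hz.

Because leftover implant artifact can pass the 40-Hz test, everyone will also provide 300 full-depth epochs of 1.024 seconds at each of 34, 37, 40 and 43 Hz. The slope of unwrapped phase lag, in degrees per hertz, divided by 360 gives latency in seconds. Neural activity takes 30–50 ms and artifact almost none.

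Participants with neither a change response nor neural locking at partial depth will be tested behaviorally. Where locking is neural, we will report its shallowest significant depth as an upper bound on the encoding threshold.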